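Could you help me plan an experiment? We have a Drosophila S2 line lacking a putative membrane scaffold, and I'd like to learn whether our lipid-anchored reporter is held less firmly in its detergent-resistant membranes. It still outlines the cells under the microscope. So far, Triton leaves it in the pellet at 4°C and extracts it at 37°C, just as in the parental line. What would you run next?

Detergent resistance falls as temperature rises, and weaker association gives way sooner. Your two conditions may sit on either side of both lines' transitions, leaving any gap between them invisible. Here is what I suggest.

1. Find the temperature at which parental cells first begin releasing reporter. This choice matters most. Scan around 20°C, a value with limited support that may not transfer to flies.
2. Commit to that setting, hold it with a regulated block, and include 4°C, 37°C and cytosolic GFP as controls.
3. Extract 10⁷ cells/mL for exactly 10 minutes in 1% Triton/PBS already at temperature.
4. Collect the pellet (1,000 × g, 5 minutes) and restore its original volume. Clarify the supernatant without changing temperature (17,000 × g, 10 minutes).
5. Immunoblot equal volumes from three or more biological replicates. Apply Welch's t-test to background-corrected pellet/soluble ratios at your chosen setting.

Extra release confined to that setting would indicate a looser association. It wouldn't prove direct anchoring by your scaffold, because altered lipids or acylation can look identical.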